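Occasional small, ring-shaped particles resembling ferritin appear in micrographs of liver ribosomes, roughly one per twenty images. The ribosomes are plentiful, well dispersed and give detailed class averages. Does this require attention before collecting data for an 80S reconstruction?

No, go ahead and collect. Ferritin is a familiar companion of liver ribosomes, because the tissue is rich in it and iron-loaded molecules sediment fast enough to overlap with ribosomal fractions. One particle per twenty images is negligible, and plentiful, well-dispersed ribosomes with detailed class averages are what you want from screening.

Ferritin is about 12 nm across, often with a dark iron core, whereas an 80S ribosome is roughly 25 to 30 nm. A picker set for ribosomes will ignore most of it, and any stray picks will drop out during 2D classification. The same applies if the rings turn out to be another small protein, so you don't need to identify them. Further purification would only cost material and risk damaging a good sample.

Use the grid you screened, or one frozen alongside it, and choose squares with ice just thick enough to cover the particles. At 300 kV, sensible starting settings are 0.8 to 1.1 Å per pixel, a total exposure of about 40 electrons per square ångström and 0.8 to 2.0 µm underfocus. A few thousand movies giving 100,000 or more good particles will often support a consensus map near 3 Å. Collect more if you want to separate functional states, since native liver ribosomes usually vary in subunit rotation and in their bound tRNAs and factors.

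If you have live processing, run a quick 3D refinement on the first few hundred movies to check the spread of views while there is still time to change squares or add some tilted data.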